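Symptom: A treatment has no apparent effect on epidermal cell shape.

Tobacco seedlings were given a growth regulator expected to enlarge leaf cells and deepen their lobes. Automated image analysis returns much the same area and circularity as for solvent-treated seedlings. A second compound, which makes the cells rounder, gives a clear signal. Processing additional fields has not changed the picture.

Possible cause: The treatment may be inactive, or the most responsive cells may be absent from the output. Segmentation can fail on big, deeply lobed cells while capturing round ones easily. Extra fields then repeat the omission, and the rounding compound demonstrates sensitivity in just one direction. How much this affects tobacco or your stain is uncertain.

Check: Display the outlines on the original images and count skipped or fragmented cells per treatment. Next comes the essential test. Conceal the treatment labels, run a line between opposite corners of each field, and trace all whole, sharply focused cells meeting it. Collect roughly 60 to 100 cells from at least seven plants per treatment in each of two or three replicates. Obtain area, circularity and solidity. Because the line favors larger cells, compare those the program captured and skipped within this traced set.

Action: Calculate the treatment effect from both datasets, with the plant as the unit. Rely on the tracings if capture depends on shape or the effects differ. Declare no effect only when the traced confidence interval excludes any change that would matter.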